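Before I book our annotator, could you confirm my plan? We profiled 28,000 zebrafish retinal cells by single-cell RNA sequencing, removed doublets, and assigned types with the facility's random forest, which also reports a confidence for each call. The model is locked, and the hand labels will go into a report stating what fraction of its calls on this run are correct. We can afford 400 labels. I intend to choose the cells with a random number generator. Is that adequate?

Yes, a simple random sample is the right choice.

Selection by uncertainty matters when new labels are fed back to train a classifier. In that setting, you would remove doublets and label the most uncertain cells, avoiding a band around the 75th percentile because it tends to teach the model less than random picks. Your model is locked, and your labels only measure its performance. They need to represent the run, and favoring uncertain cells would generally make its accuracy look too low.

1. Define the population as all 28,000 filtered cells, with no exclusions based on confidence.
2. Draw 400 barcodes without replacement, giving every cell the same chance. Save the seed and the barcodes.
3. Agree on the type names and on how to count unresolvable cells before annotation begins.
4. Show the annotator each cell's marker expression, hiding the model's call and confidence so that they cannot sway the decision.
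5. Keep difficult cells in the sample. Replacing them with easy ones would flatter the model, so report how many could not be resolved.
6. Calculate the agreement, a, as the number of matching calls divided by the number assessed, n.
7. Give an approximate 95% interval as a ± 1.96 × √(a(1 − a)/n). With 400 cells, the margin is at most about five percentage points. Use a Wilson interval if agreement is close to 100%.
8. Tabulate hand labels against predicted labels, including the counts, so that readers can see which types are confused.

In the report, describe the result as agreement with your annotator on the filtered cells from this run, since hand labels can also be wrong. The overall figure will mostly reflect abundant types, which is appropriate for the fraction you were asked to estimate. Scarce types may contribute only a few cells, so avoid firm claims about their individual accuracy. You can book the annotator as planned.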